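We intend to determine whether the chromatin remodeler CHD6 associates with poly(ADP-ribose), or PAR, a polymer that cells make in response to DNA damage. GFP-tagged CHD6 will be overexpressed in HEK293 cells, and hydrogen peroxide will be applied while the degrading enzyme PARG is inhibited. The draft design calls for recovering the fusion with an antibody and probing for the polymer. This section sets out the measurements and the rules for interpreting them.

A quick reading would take an empty PAR lane to mean that CHD6 does not associate with the polymer. In peroxide-treated HEK293 cells, however, overexpressed CHD6 leaves far less PAR than GFP alone does, even with PARG inhibited. Too little remains for a useful co-immunoprecipitation. Our primary assay will therefore provide PAR on beads and detect the protein, an approach known to recover CHD6.

1. We will lyse cells in NETN buffer containing protease inhibitors and 5 µM PARG inhibitor, which keeps the extract from destroying the added polymer.
2. Working at 4 °C, we will load streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes.
3. We will quench for 15 minutes with 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, and wash twice with NETN.
4. We will rotate 5 µL of packed beads with 2 mg of extract for 2 hours, wash up to five times with NETN and blot for GFP.
5. Biotin-only beads will reveal sticking to the resin, GFP alone will reveal binding through the tag, and the known binder CHD4 will show that the beads work.

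Any other protein added to the study will be checked first. Cells expressing the fusion or the tag alone will receive 5 µM PARG inhibitor, with and without 1 mM peroxide in culture medium, for 1 hour. We will blot whole lysates for PAR, the tag and a loading control, and confirm induction in the tag-only cells. If transfection is poor, we will stain for PAR and score only tag-positive cells. Similar induction will qualify a protein for co-immunoprecipitation, while much weaker induction will send it to the beads.

Capture from an extract establishes neither direct contact nor binding to the cell's own polymer. If CHD6 is recovered above both negative controls, we will report that it associates with supplied PAR.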